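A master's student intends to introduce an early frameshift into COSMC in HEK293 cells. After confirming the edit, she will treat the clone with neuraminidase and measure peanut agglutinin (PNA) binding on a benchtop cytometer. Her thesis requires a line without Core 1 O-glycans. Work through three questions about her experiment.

PNA fluorescence arises when the lectin binds desialylated Core 1, which C1GALT1 makes with COSMC as its chaperone.

1. Will her frameshift eliminate staining? No. In HEK293, the presumed pseudogene COSMC2 keeps a weak signal going.

2. May she dismiss that signal as background? No. It probably represents real Core 1, so even perfect sequencing cannot support "Core 1-free."

3. What should she make instead? Removing both COSMC and COSMC2 abolishes the staining. She should build that double knockout with gene-specific guides and primers, or knock out C1GALT1.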